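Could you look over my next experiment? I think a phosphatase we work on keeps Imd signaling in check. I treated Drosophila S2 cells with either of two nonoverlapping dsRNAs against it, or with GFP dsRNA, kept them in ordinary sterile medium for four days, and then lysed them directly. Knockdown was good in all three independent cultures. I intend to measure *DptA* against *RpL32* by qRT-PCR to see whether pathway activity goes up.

Go ahead with *DptA*. It can miss a lost inhibitor after strong stimulation, such as six hours of heavy *Providencia rettgeri* infection in flies, where *Attacin D* works better. Your cells received no immune stimulus, so Diptericin has plenty of room to increase.

Normalize to *RpL32* and calculate 2^(−ΔΔCt) against the GFP control. A consistent rise with both dsRNAs would support your hypothesis for resting cells. Marker performance is mixed across labs, so check your cells' responsiveness by depleting a known inhibitor, such as Pickle.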